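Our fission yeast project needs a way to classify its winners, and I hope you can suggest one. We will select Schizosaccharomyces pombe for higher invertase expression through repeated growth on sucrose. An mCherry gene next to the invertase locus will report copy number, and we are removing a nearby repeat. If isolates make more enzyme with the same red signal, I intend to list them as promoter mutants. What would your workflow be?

Count the invertase gene's copies directly by qPCR. In galactose-selected E. coli, the selected gene amplifies without its neighboring marker rising, even after repeat deletion. Treat that as possible in your yeast.

Run triplicates on genomic DNA from each isolate, an ordinary-looking sibling and the single-copy parent, including a distant reference gene. For each gene, raise its per-cycle amplification factor, measured by dilution series, to the power of parent Ct minus isolate Ct. Divide invertase by reference.

Raised dosage means scoring amplification and retesting that class. Sequence the promoters, and list only single-copy isolates carrying a change.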